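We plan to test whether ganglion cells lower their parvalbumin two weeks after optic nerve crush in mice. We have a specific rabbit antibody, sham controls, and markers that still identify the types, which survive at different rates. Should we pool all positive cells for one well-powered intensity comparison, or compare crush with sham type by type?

Your two pools would contain different mixtures, so pooling conceals a comparison between cell types. An antibody can recognise just the right cells without putting their protein levels on a common scale, and then a change of mixture shifts the signal.

For reasons still unclear, large ganglion cells stain weakly with one specific parvalbumin antibody and strongly with another. If they survive preferentially and yours shows them weakly, the pooled mean will fall without any cell losing protein.

Go type by type, where this matters less, with mice as replicates. Don't then describe the dimmer types as low expressers, or conclude that low parvalbumin favours survival. Even that ordering needs an independent antibody. Co-stain several retinas with one from another host, preferably to another epitope, and keep only those differences between types that both show, at similar sizes.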